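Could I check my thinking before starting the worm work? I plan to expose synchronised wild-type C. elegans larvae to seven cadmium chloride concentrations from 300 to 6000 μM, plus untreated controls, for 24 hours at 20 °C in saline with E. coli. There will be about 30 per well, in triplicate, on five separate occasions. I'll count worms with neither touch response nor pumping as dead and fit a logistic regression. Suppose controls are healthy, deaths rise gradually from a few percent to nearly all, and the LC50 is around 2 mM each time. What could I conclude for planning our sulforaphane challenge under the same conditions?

Let's picture the curve, with mortality against log cadmium concentration. We have roughly 450 worms per concentration, and deaths run from a few percent to nearly all, so we are interpolating the midpoint from data on both sides.

Could choosing a logistic shape put that midpoint in the wrong place? To spoil our challenge, it would have to move the dose enough that nearly all the worms lived or died. With a gradual response, that takes a large shift. Logistic, probit and other curves that fit these data should agree near 50%, roughly within ten percent in concentration. They diverge mainly in the tails, which we don't need.

We might also wonder about bacteria and chloride binding cadmium. They do lower the free ion concentration, but that is already built into our estimate, and we are keeping the same food and saline. Agreement across five occasions suggests that it varies little.

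So we can conclude that about 2 mM nominal cadmium chloride is a reproducible 24-hour LC50 and a sensible challenge dose. With the same larval stage at exposure, we expect about 15 of 30 worms to die in the concurrent cadmium-plus-vehicle wells, leaving ample room to see sulforaphane improve or worsen survival.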